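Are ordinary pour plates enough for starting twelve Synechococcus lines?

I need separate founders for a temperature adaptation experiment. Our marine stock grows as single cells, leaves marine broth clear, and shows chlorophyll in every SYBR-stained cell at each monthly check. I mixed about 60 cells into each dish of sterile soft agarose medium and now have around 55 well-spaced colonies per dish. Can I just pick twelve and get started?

Yes, go ahead. Pour plates cause trouble when a culture carries heterotrophic bacteria, which can probably swim through the agar to the colonies. That is when drying dilute spots on a filter over live helpers is worth the effort. Your broth and staining results show that the stock is already bacteria-free, and nearly every plated cell grows unaided, which supports single-cell origin. Pick twelve well-separated colonies with sterile tips, grow each in its own tube of your usual medium, and continue your routine purity checks.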